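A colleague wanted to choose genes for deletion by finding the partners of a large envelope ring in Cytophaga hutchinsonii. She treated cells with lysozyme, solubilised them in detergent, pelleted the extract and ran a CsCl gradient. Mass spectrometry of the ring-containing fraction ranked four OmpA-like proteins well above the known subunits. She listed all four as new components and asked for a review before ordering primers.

The gene list is premature. Digesting intact cells may leave peptidoglycan fragments that bundle OmpA-like proteins into particles, which can band beside the ring without belonging to it.

She should lyse in detergent first, clarify and ultracentrifuge. The resuspended pellet then needs 15 minutes at 37 °C in detergent buffer containing 0.5 mg/mL lysozyme and 5 mM EDTA, followed by another pelleting. Candidates that move into the supernatant while the rings remain intact were probably wall-bound passengers. This mechanism is unproven, so she should analyse both preparations from one culture before choosing genes.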